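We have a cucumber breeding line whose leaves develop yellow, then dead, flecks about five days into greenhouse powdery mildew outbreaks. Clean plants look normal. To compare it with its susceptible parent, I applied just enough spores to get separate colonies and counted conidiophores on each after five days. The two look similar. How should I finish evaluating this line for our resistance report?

Retest before calling it susceptible. With few spores, tissue death may start after you score, hiding late resistance. Inoculate both lines at roughly 100 conidia/mm² and harvest around day seven, or three days after flecks appear. Stain leaves from ten or more plants per line and count conidiophores in random fields, including dead and bare ones. Colonies will overlap, so divide by the area examined. Keep a sparse treatment for comparison. These starting values come from a single Arabidopsis mutant, so pilot the dose and timing in cucumber.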